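Can a blank read too high? A bacterial reporter with no inserted DNA can, for unknown reasons, give more signal than a fragment whose promoters are disabled. A weak but working promoter then merely equals the blank.

Similarly, immune cells in a collagen droplet can move outward despite evenly added attractant, possibly because collagen adsorbs some. Subtracting this movement removes part of the true response to a gradient. Both controls imitate the effect under test.

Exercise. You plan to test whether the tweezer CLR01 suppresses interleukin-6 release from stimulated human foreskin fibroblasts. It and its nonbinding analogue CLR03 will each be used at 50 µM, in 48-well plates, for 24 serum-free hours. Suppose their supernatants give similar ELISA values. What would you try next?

Solution. Two treated groups can agree because both have changed. Here CLR03 is the blank, and losing secreting cells could imitate suppression, leading you to abandon a working inhibitor.

In this system the control is the more toxic compound: MTT viability falls above about 16.7 µM CLR03 but holds at 50 µM CLR01. Next, therefore, titrate both against vehicle, counting nuclei as well. Repeat the paired test where both preserve 90% viability, perhaps at 5 and 15 µM, and check that CLR03 resembles vehicle in secretion. Evaluate 50 µM CLR01 against vehicle alone.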